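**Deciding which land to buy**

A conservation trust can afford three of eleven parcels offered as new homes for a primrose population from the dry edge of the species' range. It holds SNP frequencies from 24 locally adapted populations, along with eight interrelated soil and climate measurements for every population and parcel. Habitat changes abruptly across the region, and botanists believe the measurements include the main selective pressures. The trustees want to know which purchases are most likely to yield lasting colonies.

Fit one latent factor mixed model per standardized variable, and bind the effect sizes into a matrix B, with L SNP rows and eight columns. Shortlist parcels with low geometric offset, dᵀBᵀBd/L, where d contains the standardized differences between parcel and source.

Fitting all eight together could misdirect the money. Few populations cannot reliably disentangle correlated predictors, and the resulting noise can make rankings worse than simple environmental distance. Separate fits double-count shared effects, often a smaller error. Because this benefit lacks field validation, compare with distance rankings and refit without each population before buying.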